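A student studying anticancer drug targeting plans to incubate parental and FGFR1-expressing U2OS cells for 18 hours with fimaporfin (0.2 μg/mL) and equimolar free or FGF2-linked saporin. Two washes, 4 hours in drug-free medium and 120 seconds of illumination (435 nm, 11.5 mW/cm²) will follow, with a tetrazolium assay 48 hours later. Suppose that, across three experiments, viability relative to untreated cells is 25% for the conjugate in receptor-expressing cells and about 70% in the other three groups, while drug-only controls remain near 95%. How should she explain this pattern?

Saporin inactivates ribosomes only after reaching the cytosol, and most of what a cell takes up stays trapped in endosomes and lysosomes. Fimaporfin lodges in those membranes and damages them when illuminated, releasing their contents. Strong killing should therefore require both efficient uptake and light-triggered escape, which fits the 95% viability with drug alone.

One possibility is that blue light harms the cells or changes drug action by itself. The dose, however, is only 11.5 mW/cm² for 120 seconds, or about 1.4 J/cm², which unsensitised cells generally tolerate. Illumination comes four hours after washing, too late to alter uptake appreciably, and neither protein absorbs significantly at 435 nm. All four groups also receive the same light, so it is an implausible source of a 45-point gap confined to one group.

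Another possibility is that the FGFR1 line is simply more sensitive to photochemical damage or saporin. That would lower its viability with free saporin too, yet both lines give about 70%. Likewise, FGF2 can bind heparan sulfate on parental cells, but the conjugate performs no better than free saporin there, so this route appears to add little.

The best explanation is FGFR1-mediated uptake followed by photochemical internalisation. Receptor-expressing cells accumulate more conjugate, and illumination releases it into the cytosol, reducing viability to roughly a third of that in the comparison groups. The shared 30% loss probably reflects fimaporfin phototoxicity plus some release of nonspecifically internalised saporin. A fimaporfin-plus-light control without saporin would separate those two contributions, but the targeting interpretation holds either way.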